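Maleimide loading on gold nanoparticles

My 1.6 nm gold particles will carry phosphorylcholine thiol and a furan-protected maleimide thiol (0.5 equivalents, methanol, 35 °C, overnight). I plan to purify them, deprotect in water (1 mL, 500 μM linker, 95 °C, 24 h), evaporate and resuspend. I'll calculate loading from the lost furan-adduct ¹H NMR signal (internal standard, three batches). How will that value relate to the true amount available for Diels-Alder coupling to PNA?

Let's separate what we measure from what we need. Losing the adduct signal tells us that the protected group has gone. Coupling requires that it has become an intact maleimide and is still attached to gold. Those amounts agree only if the product survives deprotection.

Heating drives off furan, but it leaves the new maleimide in water at 95 °C for many hours. Maleimides hydrolyse to maleamic acids, which are much poorer dienophiles. Near neutral pH, simple N-alkyl maleimides open over roughly days at room temperature, and another 70 degrees should accelerate that by around two orders of magnitude or more. Slightly acidic, unbuffered water would slow it, but we would need a half-life of about a week at 95 °C to keep the loss near 10%. That is unlikely. Every opened ring has still lost its furan, so our calculation counts it as a success.

We also have gold–thiolate bonds sitting in near-boiling water. Some ligands may detach, and any liberated thiol can add to maleimide. The extent is harder to predict and probably secondary to hydrolysis, but it biases the answer in the same direction. An internal standard and agreement among three batches would reveal neither loss if we only follow the adduct.

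Our calculated loading will therefore overestimate the maleimide available for PNA coupling, probably severely. We could see complete deprotection with little reactive maleimide left. We should deprotect for the shortest workable time in a dry polar solvent, after checking that the particles disperse and survive in it, or attach maleimide afterwards under mild conditions. Then we should look for the intact maleimide signal near 6.8 ppm and maleamic acid signals at roughly 5.9–6.4 ppm. For the usable loading, we can react a purified aliquot with excess labelled diene, wash it and quantify what remains bound.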